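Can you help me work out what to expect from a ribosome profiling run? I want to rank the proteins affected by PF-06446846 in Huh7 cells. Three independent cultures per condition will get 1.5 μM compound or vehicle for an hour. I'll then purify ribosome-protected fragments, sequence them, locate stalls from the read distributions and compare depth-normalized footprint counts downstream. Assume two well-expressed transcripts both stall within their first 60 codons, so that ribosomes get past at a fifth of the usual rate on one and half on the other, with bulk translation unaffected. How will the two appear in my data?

Both transcripts should show a drug-dependent pile-up of footprints within the first 60 codons, followed by reduced coverage along the rest of the coding sequence. Downstream counts should fall to about 20% of vehicle for the first and 50% for the second, giving log2 fold changes of about −2.3 and −1. The first will rank as the more strongly inhibited.

Beyond the stall, ribosomes elongate at their normal speed, so footprint density is proportional to the rate at which they get through. At roughly five codons per second, those already past the site when the drug takes effect clear a typical coding sequence within minutes. By one hour, the depletion should therefore extend to the stop codon. Because bulk translation is unchanged, depth normalization will preserve these ratios.

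Footprint counts also scale with mRNA abundance, so a fall in transcript level could in principle resemble inhibition. To erase your ranking, however, the second transcript would have to fall 2.5-fold relative to the first within the hour. Typical mammalian mRNAs have half-lives of several hours, so even a complete halt to transcription would remove only a small fraction, and nothing here suggests unusually rapid decay. Simple loss of mRNA would also lower coverage along the whole transcript, whereas you will see a local peak with a step down after it. Abundance changes are unlikely to disturb this comparison.

For the ranking, count from beyond the stall and leave out the last few codons before the stop. Including the peak would offset some of the loss and understate inhibition. Use peak position to locate each stall and the downstream ratio to measure its effect, since peak height also depends on initiation rate and ribosome queuing. With well-expressed transcripts and three cultures per condition, fivefold and twofold reductions should be readily distinguishable.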